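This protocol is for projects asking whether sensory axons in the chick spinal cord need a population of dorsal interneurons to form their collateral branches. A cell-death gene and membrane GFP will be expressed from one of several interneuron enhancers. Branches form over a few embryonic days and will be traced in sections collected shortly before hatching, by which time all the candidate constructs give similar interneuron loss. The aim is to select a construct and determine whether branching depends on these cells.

The constructs have been compared only near hatching, well after the branches form. Equal loss then can conceal large differences during branching. In pupal fly T4 neurons expressing hid, roughly a quarter to half of the dendritic signal remains two days after driver onset, although adults have almost none. These approximate rates are not established for chick neurons or other killing genes, so each construct needs the following check.

1. Define the stages over which collaterals form. Removal during this interval determines what the experiment can show.

2. Prepare ablated embryos and controls expressing membrane GFP without the death gene. Collect both at matching stages across the interval and at the endpoint, because normal interneuron material changes with age.

3. Counterstain the neuropil and image a matched region and depth. Divide mean GFP by mean counterstain to reduce differences due to imaging.

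4. Divide the ablated value by the same-stage control value. Use this fraction to compare constructs, and record it as remaining signal, since intensity cannot distinguish living processes from debris.

5. Confirm apparent loss with a label that does not depend on the construct. Interneurons that the construct has not reached will lack GFP while still being present.

6. If much remains, try an enhancer that starts earlier and repeat the measurement. Earlier onset removes far more during growth in fly T4, but the benefit must be verified here.

7. Inspect the cord's layers and the entry of its sensory axons. Early killing can disrupt the tissue itself, which would confound any branching defect.

8. Limit the conclusion to the measured period of absence. Normal branches support independence only while the interneurons were largely gone. If much remained throughout, record a partial ablation and infer nothing from normal branching.

Adopt the construct that leaves the least material during branching while keeping the cord fit for analysis.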